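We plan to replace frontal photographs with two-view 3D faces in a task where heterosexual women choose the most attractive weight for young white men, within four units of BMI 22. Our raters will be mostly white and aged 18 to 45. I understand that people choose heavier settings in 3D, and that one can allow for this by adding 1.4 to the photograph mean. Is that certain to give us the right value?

No, although it is the best opening estimate for a design like yours. Women do set these faces about 1.4 BMI units heavier when shown front and half-profile 3D views than when shown frontal photographs, enough to cancel the apparent preference for slimming. That figure is tied to one way of building the models and one set of 3D prototypes, so yours could yield a different amount.

You can find out with a paired pilot. Ask each woman to adjust the same men in both formats, and shuffle which block comes first. Take her 3D average minus her photograph average, then average across women. Do this on your intended range and on one with a different center. If the settings shift along with the center, suspect indifference or range bias, even if the original prediction looked accurate.

A consistent difference gives you your own correction to try, while no difference means the photograph value can stand. Use the extra 1.4 for planning now, and replace that forecast with your measured 3D mean once the pilot is done.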